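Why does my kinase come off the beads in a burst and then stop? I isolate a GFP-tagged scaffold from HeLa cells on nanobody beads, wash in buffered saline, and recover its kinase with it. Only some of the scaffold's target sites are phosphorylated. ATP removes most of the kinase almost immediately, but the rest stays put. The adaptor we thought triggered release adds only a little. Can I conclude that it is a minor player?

Not yet. You may have two populations. Kinase that lost its product ADP during washing accepts ATP immediately and gives the burst, while kinase that kept ADP gives the plateau. An adaptor that promotes ADP departure would have only that remainder to work on.

Refill the pocket before testing it. In 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, incubate half your beads with 10 µM ADP, long enough that ATP-only release reaches its minimum. Without washing, give both halves buffer, 100 µM ATP, adaptor, or both. Titrate the ADP-to-ATP ratio for your kinase, then hold it constant.

Follow kinase per scaffold for 15 minutes at 16 °C, relative to time zero, and fit F(t) = P + (1 − P)exp(−kt). Here k is the release rate constant and P is the plateau. If this explanation holds, loading will shrink the burst, 1 − P, and the adaptor will bring release back.

Support comes from just one complex, so measure ADP dissociation before claiming that mechanism for yours.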